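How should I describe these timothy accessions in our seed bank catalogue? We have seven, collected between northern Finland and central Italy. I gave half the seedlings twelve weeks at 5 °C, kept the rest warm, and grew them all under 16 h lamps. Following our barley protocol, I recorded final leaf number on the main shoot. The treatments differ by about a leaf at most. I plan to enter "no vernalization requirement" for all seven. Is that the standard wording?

Enter "undetermined" for now. Timothy can head weeks earlier after cold, or head only after cold, with almost no change in leaf number. Even a plant that never flowers may have few leaves, possibly because it stalls or puts its growth into side shoots. Your barley protocol therefore cannot rule out a requirement. You need to score flowering itself.

1. Chill vegetative plants in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks. Add northern and southern checks of known behaviour, and start the longest treatment first so that everything reaches the warm bench together.
2. Grow them at 15–20 °C under your 16 h lamps. Days of 12 h can prevent flowering even after chilling, while 20 h can let northern types flower unchilled. Use 20 h only as an extra treatment.
3. For about 100 days, record heading dates and the fraction of plants that head. List those that never do.
4. Sort tillers into vegetative, elongating and generative. An elongating tiller has a stem with nodes you can feel, but its apex is still vegetative. Slit open any doubtful ones.
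5. Work out the percentage of generative tillers for main and side shoots separately, because main shoots are satisfied by less cold.

An accession is cold-requiring if only chilled plants head, facultative if chilling makes heading earlier or more complete, and unresponsive if it makes no difference. Put the daylength in the catalogue entry, as in "cold-requiring at 16 h". Saturation is the duration after which heading date and both percentages stop improving. If nothing heads, try again with longer days.

These settings rest on limited greenhouse evidence, and heading can vary a lot between runs, so confirm that your checks separate and repeat before publishing. Don't fill gaps from the collection sites, since origin is only a rough guide.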